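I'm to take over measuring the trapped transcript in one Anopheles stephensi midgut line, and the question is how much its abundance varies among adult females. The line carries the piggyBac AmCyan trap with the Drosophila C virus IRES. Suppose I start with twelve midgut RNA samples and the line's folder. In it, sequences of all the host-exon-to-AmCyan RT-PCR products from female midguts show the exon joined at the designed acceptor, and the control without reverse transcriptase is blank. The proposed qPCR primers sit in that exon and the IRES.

What I need first is for both primer sites to be in the RNA I want to count. With this trap, an IRES primer fails when the host exon splices to the cryptic acceptor just before AmCyan, because the IRES is then removed. Fluorescence alone wouldn't tell me which junction I had.

The folder answers that. Those products ran from the host exon into the reporter, so the reaction could have picked up either form, and PCR would have favored the shorter one. Every product has the designed junction, in the line and tissue I'm measuring. The IRES primer suits this job, and I can proceed with ordinary qPCR.

1. I'll order the proposed pair. It spans the host-cassette junction, so it will distinguish the fusion from the gene's normal transcript.
2. I'll treat the twelve samples with DNase, measure their concentrations, and reverse transcribe equal amounts with random primers. Making them in one batch will keep handling differences small.
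3. I'll run a dilution series of pooled cDNA to get amplification efficiencies for the target and our two usual reference genes, with the normal melt curves.
4. I'll run each female's sample in triplicate, along with the routine controls lacking template or reverse transcriptase. All samples for a given gene will go on one plate.
5. I'll average the technical replicates and subtract the mean reference Cq from the target Cq for each female. Subtracting the group's mean difference gives ΔΔCq. With efficiencies close to 100%, relative abundance is 2 raised to the power of minus ΔΔCq. Otherwise I'll use the measured efficiencies.
6. I'll plot the females individually on a log scale, since their spread is what I've been asked for.

The exon and IRES primers can go on today's order as they are.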